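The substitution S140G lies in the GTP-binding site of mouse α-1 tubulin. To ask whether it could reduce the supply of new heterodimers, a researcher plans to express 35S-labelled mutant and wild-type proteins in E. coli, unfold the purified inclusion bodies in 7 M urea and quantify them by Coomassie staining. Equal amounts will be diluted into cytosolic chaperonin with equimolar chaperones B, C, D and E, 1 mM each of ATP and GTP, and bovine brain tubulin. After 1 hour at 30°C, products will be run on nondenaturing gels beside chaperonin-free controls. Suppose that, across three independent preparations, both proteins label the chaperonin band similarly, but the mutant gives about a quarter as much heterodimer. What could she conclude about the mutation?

The main thing to weigh is whether refolding from urea could create a defect that newly translated tubulin would not have. Tubulin cannot fold unaided by either route. It must pass through chaperonin and then the tubulin-specific chaperones, and her reaction supplies that machinery, both nucleotides and native tubulin as a source of partner subunits. Cytosol could change the size of the difference, but a wholly artificial fourfold gap would require the shared treatment to selectively damage the mutant in all three preparations. That is unlikely when a change in the GTP-binding site offers a direct explanation.

Unequal input or greater aggregation of the mutant could also lower yield, but a loss of that size should weaken its chaperonin band too. Similar labelling there argues that comparable amounts entered the pathway.

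She can conclude that S140G reduces heterodimer formation to about a quarter of wild type in this system, at a step after capture by chaperonin, and so could reduce the supply of new heterodimers in cells. Impaired GTP binding is a plausible cause, although this experiment does not measure it or establish the size of the shortfall in a mouse.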